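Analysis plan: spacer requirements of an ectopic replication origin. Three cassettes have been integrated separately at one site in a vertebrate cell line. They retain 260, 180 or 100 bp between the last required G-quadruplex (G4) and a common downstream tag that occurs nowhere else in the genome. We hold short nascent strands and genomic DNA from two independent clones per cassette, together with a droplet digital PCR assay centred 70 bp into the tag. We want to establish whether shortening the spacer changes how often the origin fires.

The primary comparison will use a different assay for each cassette, so that all are read equally far from the G4. The existing assay lies 330, 250 and 170 bp away in the three cassettes. Nascent strand abundance forms a peak even when the strands are about a kilobase long, and moving less than 200 bp can change the signal roughly twofold. Digital counting would faithfully report that difference, making a shorter cassette look stronger.

1. We will set zero at the 3′ end of the last required G4 and count downstream along the G-rich strand to each amplicon's midpoint.
2. We will use a common distance of D = 330 bp. For spacer length L, the midpoint belongs D − L into the tag, giving positions of 70, 150 and 230 bp. Final distances must agree within about 20 bp.
3. Each assay will be calibrated on genomic DNA from the same clone. We will calculate R as nascent strand copies divided by genomic copies, then report R for the cassette divided by R for a strong endogenous origin in the same preparation. The genomic denominators account for copy number. A site about 5 kb away will provide background.
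4. All three assays will be run on all six clones, and enrichment will be plotted against distance from the G4.
5. Overlapping profiles will be read as similar strength. A change will require a consistent difference at several matched distances.
6. If a profile shifts or broadens, initiation may no longer be anchored to the motifs, and we will not rank cassettes from one assay. Replication timing will provide supporting evidence only, since it can change independently of nascent strand signal.

Evidence for the size of the position effect is thin. We will therefore apply no correction factor, treat 330 bp as merely convenient, and judge the slope from our own profiles.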